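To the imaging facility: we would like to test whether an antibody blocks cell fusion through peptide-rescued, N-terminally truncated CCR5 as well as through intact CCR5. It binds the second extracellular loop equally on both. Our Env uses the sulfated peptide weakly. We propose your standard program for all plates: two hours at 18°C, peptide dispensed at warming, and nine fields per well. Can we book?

Truncation might have removed the antibody's target, but your equal binding settles that.

Our concern is one preset serving two unlike receptors, since a preset handicaps whatever it wasn't developed for. Sequence analysts see this when gentle read trimming, fine for some assembly programs, costs another many genes, probably through uncleared errors.

Our program was made for intact CCR5. Your truncated wells would fuse poorly even without antibody, leaving so little signal that partial and complete blockade could look alike.

Please book a separate run for them. The slow event appears to be engagement of truncated CCR5, which needs peptide already bound, so dispensing at warming loses the benefit of the hold. Include 200 μM peptide from cell mixing, along with the antibody where used. We will hold those plates for two hours at their warmest fusion-free temperature, around 27°C, and intact plates at 18°C. Both will then get two hours at 37°C, with peptide left in place.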